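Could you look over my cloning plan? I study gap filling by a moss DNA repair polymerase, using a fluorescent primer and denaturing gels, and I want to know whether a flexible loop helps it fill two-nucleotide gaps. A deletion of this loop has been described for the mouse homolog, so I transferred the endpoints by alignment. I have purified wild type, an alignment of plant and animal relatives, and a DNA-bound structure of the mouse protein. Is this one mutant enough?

I would order a small set. A borrowed deletion can remove an ordered hinge residue that positions the DNA, and losing that one contact can make the whole loop look essential.

First, map both endpoints onto the mouse structure and mark nearby residues that touch DNA, particularly arginines and lysines. Then make these alongside your planned mutant:

1. Delete only the disordered, variable interior, keeping every marked residue. This is your main test.
2. Restore just the suspect boundary residue to the borrowed deletion. If none stands out, shorten that deletion from each end separately.
3. Change each suspect to alanine in the intact polymerase.

Titrate them all against wild type over about a thousandfold range, and compare the amounts that fill the same fraction of gaps.

If the first two work and the alanine mutant struggles, the defect belongs to the hinge, and the loop's body is dispensable on this substrate. If the interior deletion is folded but impaired, the body probably contributes. A binding assay cannot decide this, since a polymerase can hold DNA tightly while positioning it badly.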